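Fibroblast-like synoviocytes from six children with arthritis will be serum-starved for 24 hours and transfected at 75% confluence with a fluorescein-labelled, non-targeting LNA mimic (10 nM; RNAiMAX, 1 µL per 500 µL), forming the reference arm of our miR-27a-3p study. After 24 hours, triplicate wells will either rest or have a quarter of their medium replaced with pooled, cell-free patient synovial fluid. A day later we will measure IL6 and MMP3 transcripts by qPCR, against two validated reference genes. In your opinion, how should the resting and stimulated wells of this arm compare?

I start with what the fluid brings. Inflamed synovial fluid usually contains cytokines, damage-associated molecules and bioactive lipids that activate synoviocytes, and a quarter of the medium is a substantial dose. IL6 and MMP3 are both readily induced in these cells, and a non-targeting mimic should leave that signalling intact.

Could the transfection itself spoil the comparison? Cationic lipid and synthetic RNA can stress cells or trigger innate RNA sensors. Both sets of wells receive them, but I can't assume the effect cancels, since a raised baseline could leave less room for induction, and injured cells might respond weakly. To erase the difference, though, transfection would have to drive these widely inducible genes close to their ceiling or seriously damage the cultures. A short LNA-modified mimic at 10 nM, with 1 µL of RNAiMAX per 500 µL, is a mild treatment, and the cells have a day before stimulation. I could believe a modest change in the fold induction, but its disappearance seems unlikely.

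I also ask what else separates the wells. If the resting cells remain starved, the stimulated ones gain protein and growth factors along with inflammatory mediators. That could contribute to the response, particularly for IL6, and could shift housekeeping transcripts, although two validated reference genes make a large normalisation error unlikely. Those components belong to the fluid being tested, so they matter only if the result is attributed specifically to its inflammatory content.

I therefore expect the stimulated wells to show higher IL6 and MMP3 transcript levels than the resting wells, roughly severalfold, with the size depending on the donor and the potency of the pool. IL6 may be past its early peak at 24 hours but should still be elevated, while that timing suits the slower rise of MMP3. This arm should be a sound reference for the miR-27a-3p comparison.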